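Someone studying root bacteria would take it for granted that whatever rinses off was never really colonising. Apparently that's wrong for clumping Bacillus strains. Much of their thick biofilm tears away in the wash, and counts from the cleaned root make them look poor beside dispersed strains.

My other reading concerns membrane complexes that are labelled with a ligand, partly digested and spun through a gradient. The peak can sit where expected although a strongly labelled piece has stayed behind, possibly detached by detergent. What links the two, I think, is that the recovered object looks whole after losing something distinctive.

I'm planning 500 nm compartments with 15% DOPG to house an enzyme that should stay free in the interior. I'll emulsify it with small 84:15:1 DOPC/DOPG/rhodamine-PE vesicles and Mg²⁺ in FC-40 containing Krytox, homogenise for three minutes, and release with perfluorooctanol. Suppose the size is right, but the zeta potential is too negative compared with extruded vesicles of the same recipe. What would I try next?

A correct diameter would reassure me no more than a clean root or a well-placed peak. I'm discarding oil, and particular lipids probably go with it. The known outcome for this mixture is that DOPC and dye are retained about a third as well as DOPG. That gives roughly 35% DOPG, and a potential near −30 mV instead of −18 in phosphate-buffered saline. If I blamed only residual Krytox, I could keep washing vesicles whose lipid ratio was wrong.

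I'd therefore put the product and starting mix through LC-MS with internal standards, and express each lipid's recovery relative to DOPG's. Target fractions divided by those numbers, then rescaled, give my next recipe, likely about 5.5% DOPG, 93.4% DOPC and 1.1% dye. Since that's an extrapolation, I'd make 4%, 6% and 9% versions, watch for lower yield, and keep whichever measures closest to 15% DOPG after release.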